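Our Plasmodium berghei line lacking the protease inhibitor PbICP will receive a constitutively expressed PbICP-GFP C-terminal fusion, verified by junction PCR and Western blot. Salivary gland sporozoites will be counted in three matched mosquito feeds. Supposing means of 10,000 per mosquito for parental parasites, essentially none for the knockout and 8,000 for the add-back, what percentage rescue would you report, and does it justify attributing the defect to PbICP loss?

Let's put the three numbers up: 10,000 for the parent, about zero for the knockout and 8,000 for the add-back. Rescue is the fraction of the lost output that we recover, so we divide 8,000 minus zero by 10,000 minus zero and get 80%.

Could the tag undermine that? GFP is bulky beside the inhibitor domain, and it might hinder folding or protease binding. A Western blot shows only that the protein is present. But an inactive fusion would leave us near the knockout's count, and we have recovered most of the parental count. Any impairment is therefore too small to prevent function at this stage. Even if some GFP were clipped off and the freed inhibitor did the work, PbICP would still be responsible.

We might also worry that constitutive expression supplies the wrong amount at the wrong time. That could contribute to the missing 20%, but a gap of that size is well within ordinary variation between mosquito feeds, so we shouldn't interpret it. Nor is extra inhibitor likely to bypass an unrelated mutation severe enough to empty the glands. Because we put the gene back into the knockout line itself, any such mutation should still be there.

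We would report about 80% rescue, and yes, it justifies attributing the salivary gland sporozoite defect to PbICP loss. The counts alone don't tell us whether PbICP is needed for sporozoite formation, egress or gland invasion, but they do show that restoring it largely repairs the defect.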